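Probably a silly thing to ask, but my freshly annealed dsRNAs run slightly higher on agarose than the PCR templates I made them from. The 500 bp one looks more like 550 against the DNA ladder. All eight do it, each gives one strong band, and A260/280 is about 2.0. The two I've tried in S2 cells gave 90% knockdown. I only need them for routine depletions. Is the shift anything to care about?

No, that shift is normal. dsRNA forms an A-form helix and usually migrates a little more slowly than DNA of the same length, so 500 bp looking like 550 against a DNA ladder is what you'd expect.

With single strong bands, good purity and 90% knockdown from the two you've tested, go ahead and use them. Keep them in aliquots at -20 or -80, and check knockdown for the other six as you first use them, since efficiency varies by target.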